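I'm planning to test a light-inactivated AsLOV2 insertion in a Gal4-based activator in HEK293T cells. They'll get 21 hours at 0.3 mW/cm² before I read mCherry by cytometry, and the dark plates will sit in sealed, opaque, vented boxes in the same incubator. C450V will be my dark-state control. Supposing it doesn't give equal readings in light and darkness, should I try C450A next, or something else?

Stray light on the dark plates is the first thing people suspect, but your opaque boxes exclude it.

I'd question the assumption that spoiling one interaction disables the whole protein. A targeted change can leave another way to work, and then real activity gets explained away. The carrier protein TRC40 offers an example: charging its binding groove removes ordinary cargo but leaves certain other cargo attached, possibly by electrostatic attraction, so the groove is less dead than advertised.

In your case the spoiled interaction is the cysteine–flavin bond. Flavin photoreduction may still pass on a signal, and overnight expression could magnify it. You would see less mCherry in the light, and might discard a good switch as nonspecific.

Under conditions like yours, C450V can still switch about twentyfold, against about 150-fold for wild type. Don't count on C450A, which blocks the same step. Try Q513L, in full-length phototropin numbering. It alters the glutamine that relays flavin changes to the Jα helix, and can abolish the response.

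Labs disagree on these mutants, so check yours. Run Q513L, the parent and the activator without AsLOV2, lit and unlit, for all 21 hours. Subtract plain-cell autofluorescence, and look for a dark/light ratio near one with mCherry close to the parent's dark level.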